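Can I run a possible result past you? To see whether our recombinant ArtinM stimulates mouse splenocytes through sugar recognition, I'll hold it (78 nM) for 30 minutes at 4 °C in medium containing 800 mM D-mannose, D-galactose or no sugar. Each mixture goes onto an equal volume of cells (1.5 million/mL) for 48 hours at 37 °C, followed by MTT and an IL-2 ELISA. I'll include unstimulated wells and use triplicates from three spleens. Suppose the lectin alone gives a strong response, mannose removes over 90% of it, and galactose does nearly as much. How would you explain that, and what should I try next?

Let's start with what the cells actually sit in. Mixing equal volumes takes the lectin to 39 nM and the sugar to 400 mM, and nothing is washed away. Medium is roughly 300 mOsm/kg, so we are culturing splenocytes at about 700 for two days.

Could sugar stress mimic blockade? At 50 mM we would be adding about a sixth to the osmolality, which cells generally tolerate, although mannose can have metabolic effects of its own. Here we have eight times that amount. The cells will shrink sharply, stop making protein and largely die. MTT and IL-2 will both collapse with either sugar, whatever the lectin is doing. Sugar-free unstimulated wells won't reveal the cause.

We should also ask whether galactose really competes. ArtinM prefers mannose-containing glycans, and while weak binding is conceivable at such a concentration, we don't need it to explain the result. Contamination with galactose-binding jacalin doesn't apply to a recombinant preparation. Galactose is our negative control, and its effect fits the osmotic load the two sugars share.

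So we would read this as hyperosmotic toxicity, which tells us nothing either way about sugar recognition. To confirm it, we can check dye exclusion after exposure to each sugar alone and include 400 mM sorbitol, which should be similarly damaging. Then we repeat with matched mannose and galactose at about 10, 25 and 50 mM final, testing each alone and with anti-CD3/CD28 to show that the cells can still respond. Because free mannose is a weak competitor, the better reagent is the branched mannotriose Manα1-3(Manα1-6)Man, titrated at roughly 0.1–2 mM. Concentrated preincubation followed by dilution won't preserve blockade, since binding re-equilibrates. If mannose or mannotriose suppresses the ArtinM response while galactose does not, with viability and the antibody response intact, we have evidence for sugar recognition.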